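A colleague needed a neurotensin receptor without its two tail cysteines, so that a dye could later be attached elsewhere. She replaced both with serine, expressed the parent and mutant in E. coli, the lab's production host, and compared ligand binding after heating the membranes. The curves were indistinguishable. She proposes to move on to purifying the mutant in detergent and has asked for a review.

The proposal is reasonable. An unchanged membrane melting curve deserves particular suspicion when the replaced cysteine normally carries palmitate, as tail cysteines often do in mammalian cells. Losing that lipid can go unnoticed in the bilayer yet leave the purified receptor much less stable. For such material, one would compare every functional candidate in the final detergent and locate the palmitate by mass spectrometry.

Her receptor, however, is made in E. coli, which does not palmitoylate these cysteines. The parent has no tail palmitate, so the substitutions cannot have removed any. There is no acylation site to map or preserve, and no reason on that account to build the single mutants and purify them side by side.

She should go ahead with her normal purification. As with any new construct, she should confirm that the product binds ligand and stays active for the duration and at the temperature of the labeling experiment, since a side-chain change can have effects of its own. Her membrane comparison was a suitable first screen.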